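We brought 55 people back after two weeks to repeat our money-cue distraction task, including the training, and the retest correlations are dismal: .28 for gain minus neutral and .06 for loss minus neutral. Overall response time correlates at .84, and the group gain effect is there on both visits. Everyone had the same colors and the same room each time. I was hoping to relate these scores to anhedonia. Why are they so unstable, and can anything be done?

Most likely your difference scores are mainly trial noise. Subtraction removes the stable general speed behind that .84, leaving small individual differences plus the error from both conditions. A solid group effect with poor reliability is common in these tasks.

First compute split-half reliability for each score within each visit, averaging several thousand random splits with Spearman-Brown correction (the R package splithalf does this). That helps separate three causes.

1. If split-half reliability is also low, there is too little signal per person. With a trial SD of 150 ms and 100 trials per condition, each difference has a standard error of 21 ms, about the size of a typical effect. Aim for 300 or more trials per condition across sessions. Check for a group loss effect too, since .06 could mean there is little to measure.

2. If the effect shrinks across blocks in an unpaid test, extinction is diluting it. Interleave refresher training, or let the distractors keep signaling payouts.

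3. If split-half reliability is good, people really changed between visits, perhaps because retraining the same colors added to their earlier learning. Train to a criterion and check contingency knowledge before measuring.

Look at the scatterplots as well, since a couple of outliers matter with 55 people, and your .28 has a confidence interval of roughly .02 to .51.

With the existing data, fit a trial-level mixed model across both visits, with random cue slopes by participant and a cue by anhedonia interaction. This handles the noise properly but cannot create signal. Averaging visits brings gain reliability to about .44, so a true correlation of .30 would appear as about .20 and need roughly 200 people for 80% power. I'd treat gain as exploratory and leave loss out.

For the next study, I'd pilot first saccades to the distractor, which tend to be more reliable than response time costs. If retest reliability stays below about .6, keep the task for group effects.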